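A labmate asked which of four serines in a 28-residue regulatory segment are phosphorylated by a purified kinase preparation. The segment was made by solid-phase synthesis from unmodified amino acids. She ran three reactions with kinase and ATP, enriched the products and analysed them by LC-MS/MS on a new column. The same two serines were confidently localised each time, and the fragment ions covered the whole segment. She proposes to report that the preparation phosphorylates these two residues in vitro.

Phosphopeptide spectra arise from any phosphorylated molecules that reach the instrument, whenever the phosphate was attached. That matters for substrates expressed in bacteria, which may be modified in the host or bring contaminating kinases with them. Enrichment can then reveal sporadic sites unrelated to the added enzyme. Reports on how often this happens are mixed, so anyone using such material should check it with replicated substrate-plus-ATP controls processed exactly like the kinase samples.

Her substrate, however, was assembled chemically from unmodified amino acids. It has never been inside a cell, so it carries neither host-added phosphate nor co-purified host enzymes. There is also no reason to suspect carryover from earlier work on that column. The kinase preparation is the evident source of the modification.

The usual reading is therefore right. She should keep her normal identification and localisation thresholds, show the fragment ions that distinguish the four serines, and report both sites with their detection in all three reactions. Her wording already confines the claim to this preparation in vitro, and it can go ahead as written.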